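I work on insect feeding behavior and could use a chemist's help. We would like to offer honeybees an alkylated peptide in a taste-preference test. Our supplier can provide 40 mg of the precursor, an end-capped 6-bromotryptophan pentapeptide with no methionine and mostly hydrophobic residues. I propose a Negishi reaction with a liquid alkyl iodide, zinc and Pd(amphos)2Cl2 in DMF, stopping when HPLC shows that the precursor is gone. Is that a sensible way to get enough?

I would add DMSO from the start. Capped bromotryptophan pentapeptides that dissolve poorly in neat DMF often give little product, and a hydrophobic one like yours is a candidate. DMSO dissolves such peptides and supports coupling. On a 6-bromo pentapeptide, DMF/DMSO mixtures from 3:1 to 3:2 give high product levels with little debromination, so 3:2 is the place to begin with your sequence.

Use freshly dried, acid-activated zinc (4.4 equivalents), and hold it with 10 mol% catalyst under argon for 10 minutes. Add solvent, 4.0 equivalents of iodide and then the peptide solution, previously degassed for 30 minutes. Purge for 5 minutes, seal, and stir hard at 40 °C for 24–48 hours.

Losing the precursor peak does not prove that you have made product, because the peptide can also simply lose its bromine. Measure product, bromide and debrominated peptide as separate peaks.

Order anhydrous DMSO with the precursor, run the coupling in three parts DMF to two parts DMSO, and give the bees material purified by reversed-phase HPLC and checked by NMR.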